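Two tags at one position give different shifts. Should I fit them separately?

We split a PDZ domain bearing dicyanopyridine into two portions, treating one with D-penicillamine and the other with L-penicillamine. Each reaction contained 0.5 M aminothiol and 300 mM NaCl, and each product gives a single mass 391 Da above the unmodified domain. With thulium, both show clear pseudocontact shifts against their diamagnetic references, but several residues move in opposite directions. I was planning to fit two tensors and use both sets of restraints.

Your plan is sound, because changing the chirality of the aminothiol is expected to change the tensor. A residue can therefore shift one way with the D form and the other way with the L form.

Unfinished tags would be a concern if the samples had been made with dilute aminothiol or without salt. Under those conditions, one or both nitriles can survive an overnight incubation, leaving the intended metal site unbuilt. You used concentrated penicillamine together with 300 mM NaCl, however, and your masses agree with full conversion: 127 Da for dicyanopyridine plus twice 132 Da makes 391 Da. There is no reason to repeat the chemistry.

For each sample, subtract the diamagnetic chemical shifts from the paramagnetic ones. Fit each list to your structure with its own tensor and metal position, using well-ordered residues. Check that the calculated shifts match the observed values and that each metal lies plausibly near the attachment site. You can then use both restraint sets.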